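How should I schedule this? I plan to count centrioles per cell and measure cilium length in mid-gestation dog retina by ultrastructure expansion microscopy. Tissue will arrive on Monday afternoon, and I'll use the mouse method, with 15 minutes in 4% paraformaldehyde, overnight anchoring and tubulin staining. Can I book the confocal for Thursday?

Best answer: A fixation time imported from another animal can leave delicate structures unprotected. In adult dogs, this one wrecks outer segments, probably by failing to stabilize their membrane stacks. Preserving them better takes 3 hours in 4% paraformaldehyde and 24 hours in 2%, which would cost you a day.

That failure requires outer segments, however, and dogs develop them after birth. Your fetal tissue has none to damage.

Keep the short fix and the ordinary timetable. Fix and start anchoring on Monday, then gel, denature and expand on Tuesday. Stain on Wednesday, re-expand in water, and image on Thursday.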